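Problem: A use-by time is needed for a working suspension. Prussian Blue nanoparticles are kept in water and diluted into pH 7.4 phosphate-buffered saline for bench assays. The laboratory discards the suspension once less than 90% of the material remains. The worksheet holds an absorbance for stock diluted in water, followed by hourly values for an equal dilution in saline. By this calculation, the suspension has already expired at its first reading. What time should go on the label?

Likely cause: The worksheet starts from the water value. Raising the pH to 7.4 moves the particles' band to shorter wavelengths and cuts its height by something like 20% in seconds. This is a reversible equilibrium, probably involving deprotonation of water bound to surface iron. Because it exceeds the whole 10% allowance, even an undamaged suspension fails.

Remedy: Repeat the time course with freshly mixed saline suspension defining 100%. The existing one-hour value is no substitute, since real loss may be appreciable by then.

1. Bring the buffered saline to its working temperature and use it as the blank.
2. Add stock at the working dilution, mix, and read within a minute. Record this as A0, separately for each replicate.
3. Keep one wavelength, preferably the peak in saline, near 685–690 nm.
4. Take several readings in the first few minutes. If they fall quickly, extrapolate to the mixing time and use that value as A0.
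5. Continue through the intended period of use, confirming that the pH is steady.
6. Calculate 100 × A(t) / A0 from blank-corrected values.
7. Find when each replicate crosses 90%, and choose a label time no later than the earliest crossing. If none crosses, claim only the period tested.

Verification: Bring a just-mixed aliquot back to the stock's pH and allow for the added volume. The original spectrum should return, and incomplete recovery suggests real loss. Do not stop around pH 5 with albumin-coated particles, because aggregates there inflate the reading.

Limits: The 20% estimate rests on one type of particle and should not be used to patch the worksheet. Establish the label time afresh for another buffer, pH, temperature or dilution. Absorbance only stands in for intact material, and this calculation cannot detect a stock that deteriorated before mixing. Follow a water dilution separately as a stability control.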